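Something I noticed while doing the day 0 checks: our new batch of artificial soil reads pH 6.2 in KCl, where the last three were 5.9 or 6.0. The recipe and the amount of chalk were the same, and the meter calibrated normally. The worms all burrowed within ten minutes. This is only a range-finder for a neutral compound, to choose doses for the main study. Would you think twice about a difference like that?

No, I'd carry on. A pH of 6.2 is comfortably within the 6.0 ± 0.5 that OECD specifies for artificial soil, and a shift of 0.2 to 0.3 is ordinary between batches. Peat varies in acidity, and the reading also depends on how long the chalk has had to react. That difference shouldn't matter to the availability of a neutral compound, and prompt burrowing suggests the worms are comfortable.

Record the value and measure again at the end as usual. When you mix soil for the main study, let it sit moist for about a week and check the pH before dosing. I'd only reduce the chalk if a batch came out above 6.5.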